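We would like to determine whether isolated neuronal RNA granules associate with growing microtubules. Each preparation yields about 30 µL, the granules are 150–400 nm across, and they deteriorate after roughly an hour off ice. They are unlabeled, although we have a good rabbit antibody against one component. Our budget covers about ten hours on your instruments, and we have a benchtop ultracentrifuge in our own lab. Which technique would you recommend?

I would use TIRF microscopy, with a fluorescent antibody marking the granules. It shows binding during growth, distinguishes tips from lattice, and needs only a few microliters of granules per chamber.

Grow microtubules from immobilized GMPCPP seeds in a passivated chamber at 35°C, using 12–15 µM tubulin (5% fluorescent), 1 mM GTP and an oxygen scavenger. Label the granules for 30 minutes on ice with about 10–20 nM antibody, directly conjugated or premixed with fluorescent anti-rabbit Fab, since whole secondaries can clump them. Warm one aliquot at a time and image every two seconds for 10–15 minutes.

Include antibody without granules, and granules with nonimmune rabbit IgG. Estimate chance overlap by rotating one channel 90 degrees. I would spend two hours establishing growth, then two on each of three preparations, leaving two spare.

If the antibody interferes with binding, interference reflection or DIC microscopy may show the granules unlabeled, although neither confirms their identity. Negative stain EM with immunogold is better for examining contacts, but gives only snapshots.

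Beforehand, you could try co-pelleting with taxol microtubules in your own lab and blotting with your antibody. Granules this large can pellet alone, so first find a speed that leaves them suspended. A negative result would not exclude binding to growing tips.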